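More colonies must mean more starting cells, one might think, when diatoms grown with a little bacterial broth do better in DNA transfer. But the advantage remains at equal cell numbers, possibly because the earlier nutrition changes the cells themselves.

Mice also bring their past to a test. After watching others learn to fear a tone, C57BL/6J mice freeze less in their own training if they have been housed alone, though the reason is unknown. Both outcomes depend on conditions that preceded the measurement.

**Worked case**

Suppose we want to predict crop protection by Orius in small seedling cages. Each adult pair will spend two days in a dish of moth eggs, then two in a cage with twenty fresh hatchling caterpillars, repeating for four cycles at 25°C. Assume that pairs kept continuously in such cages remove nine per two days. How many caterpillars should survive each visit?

Subtracting nine assumes that identical surroundings produce identical behaviour, whatever came earlier. The egg dish, like the diatoms' growth plate or the mouse's home cage, undermines that assumption. Nine reflects the appetite of underfed bugs, so predicting eleven survivors overstates protection.

The size of the error is particular to Orius. Between rich meals it takes about a third as much poor prey, probably getting by on reserves. If that holds on seedlings, expect about seventeen survivors. Check by counting over several cycles, beside predator-free cages, and base the protection estimate on that measured rate.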